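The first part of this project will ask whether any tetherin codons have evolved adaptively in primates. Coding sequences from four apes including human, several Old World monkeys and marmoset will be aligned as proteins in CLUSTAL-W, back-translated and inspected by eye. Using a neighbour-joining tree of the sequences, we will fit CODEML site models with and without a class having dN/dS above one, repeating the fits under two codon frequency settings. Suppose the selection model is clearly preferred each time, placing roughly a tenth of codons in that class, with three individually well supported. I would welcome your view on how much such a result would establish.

Such a result would be good evidence that a subset of tetherin codons has evolved under positive selection in these primates, and it would identify three strong candidates for functional work.

The comparison of nested site models addresses the question directly, because it can detect a minority of rapidly changing codons in a protein that is otherwise constrained. Aligning the proteins before back-translation preserves the reading frame, and inspection by eye is practical for a gene this short. Agreement under two codon frequency settings shows that the preference does not depend on that modelling choice.

One might question using a neighbour-joining tree from the same gene, since a wrong topology can make one substitution look like several and inflate a site's apparent rate. To overturn this result, though, the errors would have to create many spurious amino acid changes. Apes, Old World monkeys and marmoset are separated well enough for even a short gene to recover the main groups. Any mistakes are likely to involve short branches, such as the order of the human, chimpanzee and gorilla splits, which carry very few substitutions. Site models also pool information across the whole tree, so they do not depend on assigning selection to the correct lineage. Minor rearrangements might shift the support for a borderline codon, but are very unlikely to erase a clear model preference or several well-supported sites.

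The figure of one tenth is an approximate estimate of the size of the selected class. Finding only three individually convincing codons is consistent with it, because a modest number of sequences gives limited power at each site. The analysis would not identify the selective agent or the branches on which it acted, but it would answer the question posed for this part of the project and justify testing those three residues next.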